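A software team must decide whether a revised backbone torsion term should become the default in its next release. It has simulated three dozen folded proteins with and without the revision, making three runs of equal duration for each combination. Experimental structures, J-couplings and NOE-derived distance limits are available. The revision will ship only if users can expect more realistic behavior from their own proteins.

Begin with the signal. Every molecule contributes according to an inverse power of its interproton distance, so run k predicts a signal proportional to x_k = ⟨r^−p⟩. Take p = 3 for windows within about one tumbling time and p = 6 for far longer windows.

Signals add, so equally long runs jointly predict R = [mean(x_k)]^(−1/p). Against a limit U, the violation is v = max(0, R − U). This is a convex function of the signal, which means that averaging separate violations can only equal or exceed the pooled violation. A revision that broadens sampling could thus be rejected unfairly. Pool first, then average v over all restraints.

Each U also depends on an assignment. One mislabeled resonance can corrupt many limits together, so investigate large violations sharing a residue and make warranted repairs for both versions.

Finally, each protein brings its own errors, giving score = version effect + random protein effect + residual. Fit this mixed model by maximum likelihood with and without version, and apply a likelihood-ratio test. Repeat for couplings and structural metrics, nesting per-run values and controlling false discoveries. Shipping is supported if the gains survive removing each protein and outweigh losses elsewhere.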